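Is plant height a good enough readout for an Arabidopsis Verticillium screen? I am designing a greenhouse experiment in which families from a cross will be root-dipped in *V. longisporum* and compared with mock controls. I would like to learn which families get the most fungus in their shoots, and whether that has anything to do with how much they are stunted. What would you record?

Record colonisation, height and development time separately, because the most stunted families need not be the most colonised. In Bur × Ler during winter or spring, there is a weak trend the opposite way, even though the traits map to different loci. Slow families carry less fungus and lose more height, which likely accounts for it. How far this applies to other crosses or isolates is unknown, so check yours each season.

With around 30 inoculated and 15 mock plants per family, measure inoculated height over mock height, mock days to maturity, and the percentage of shoot tips producing fungus on agar once the first siliques mature.

Multiply the correlations of relative height and of colonisation with days to maturity. Two negatives predict that more colonised families will be less stunted. Then bootstrap the partial correlation with maturity held constant. If the relationship goes away, compare within maturity groups, but keep the unadjusted analysis. If it stays, consider linkage or another shared cause.

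Rely on height only if stunting rises strongly with colonisation in your plants. Failing that, plate the tips.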